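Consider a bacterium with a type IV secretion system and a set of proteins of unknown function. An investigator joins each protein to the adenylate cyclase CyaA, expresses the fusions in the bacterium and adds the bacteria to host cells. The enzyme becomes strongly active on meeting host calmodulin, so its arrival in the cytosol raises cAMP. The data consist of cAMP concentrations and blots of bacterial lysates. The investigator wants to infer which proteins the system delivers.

Start from what produces a reading. As a rough model below saturation:

cAMP ≈ background + fusion abundance × fraction delivered × cAMP yield per delivered molecule.

The blot reports abundance alone. The fraction delivered belongs to the whole fusion, in which CyaA might cover a signal, alter folding or hinder a chaperone. It can therefore be near zero either because the protein is not a substrate or because this fusion cannot travel. Both explanations predict a good band and background cAMP, however many replicates are run.

To help separate them, the reporter must move. The usual C-terminal location of signals suggests tagging the N-terminus, but some substrates are efficiently delivered only when tagged at the C-terminus. Proteins with the same domain can have opposite preferences, so the choice must be tested for each protein. The procedure follows from this.

1. Make CyaA–candidate and candidate–CyaA, each with a stop codon only at its end. Hold promoter and backbone fixed so that placement is the variable, and defer truncations.
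2. Verify expression of both, since zero abundance also erases the signal.
3. Measure the background term locally, using uninfected cells and CyaA alone.
4. Run each fusion in wild type and a secretion mutant, alongside a known substrate in its validated orientation. That control must show secretion dependence.
5. Evaluate the fusions individually, because their average describes neither. A reproducible excess over background that clearly falls in the mutant supports delivery, whichever fusion provides it.
6. Call a negative from one orientation inconclusive and test the other. If both are expressed and negative with sound controls, state "translocation not detected", giving orientations and times.

This reasoning does not locate the signal, so success with C-terminal CyaA does not prove an N-terminal one. Direct evidence is also too sparse to give a typical frequency or size for the effect. Comparing your own pairs will show its importance for your proteins.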